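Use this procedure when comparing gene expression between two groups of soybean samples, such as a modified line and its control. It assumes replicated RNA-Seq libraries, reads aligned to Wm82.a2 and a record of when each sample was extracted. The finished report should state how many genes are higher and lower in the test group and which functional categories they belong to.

The customary approach filters on significance, fold change and abundance, drops splice variants and treats the survivors as regulated mRNAs. However, dozens of Wm82.a2 models are ribosomal DNA (rDNA). When groups differ in residual rRNA, these can pass every filter together and supply a quarter to a third of one direction. Multimapping limits can let them through, and fractional allocation leaves the underlying difference intact. Steps 1 and 5 matter most.

1. Identify rDNA models by sequence, because their descriptions may be empty or misleading. Compare transcripts with nuclear and organellar rRNAs at roughly 90% identity over 100 bases, or overlap their coordinates with barrnap predictions. Examine marginal matches.
2. Give ribosomal protein genes their own category and retain them. They produce mRNAs and need not move with rRNA.
3. Compute f = rRNA-matching reads / total reads for every library, including poly(A) libraries, with each read counted once. Graph it by group and extraction batch to expose imbalance. Relative to mRNA, the flagged block should move by about the ratio of f/(1−f) between groups.
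4. Exclude rRNA reads or flagged models before normalization and testing, so they cannot distort library sizes. Retain one entry per locus. Use RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads). Apply abundance cutoffs to the higher group's mean, which preserves genes silent in the other group.
5. Tabulate higher and lower totals both including and excluding rDNA models. Do so before calculating category percentages or explaining an imbalance, since the block repeats one measurement many times.
6. Compare remaining hits with f within each group. Those that track it may be overlooked rDNA or library preparation effects.

The supporting evidence is narrow and these steps are unbenchmarked, so use step 5 to judge your own case. Low, balanced fractions should have little effect. Unequal carryover is only one possible cause, and establishing a true rRNA change takes a separate assay on unselected RNA.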